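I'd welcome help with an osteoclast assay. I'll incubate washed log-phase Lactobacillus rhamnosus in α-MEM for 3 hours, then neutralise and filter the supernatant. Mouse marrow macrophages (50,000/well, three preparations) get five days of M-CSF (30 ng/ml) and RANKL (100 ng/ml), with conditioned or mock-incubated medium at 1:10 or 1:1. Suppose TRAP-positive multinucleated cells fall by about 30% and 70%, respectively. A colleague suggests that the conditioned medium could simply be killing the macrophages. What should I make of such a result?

Let's follow the bacteria first. Washed free of broth, they spend three hours fermenting glucose and shedding metabolites and wall fragments. We then remove the cells and neutralise the acid, so our macrophage meets neither live bacteria nor low pH.

What could hurt it? Standard α-MEM has about 5.5 mM glucose, giving at most roughly 11 mM lactate. At 1:1 that becomes about 5.5 mM, and at 1:10 about 1 mM, both readily tolerated. At least half the medium is fresh, and the low dose can remove only about a tenth of the nutrients. With normal feeding and matched serum and cytokines, starvation or salt is unlikely to explain both reductions.

Now we sit with the macrophage. Within minutes, M-CSF supplies a strong survival signal, while bacterial lipoproteins can engage TLR2. Over the first day or two, RANKL should be inducing NFATc1, but early microbial signals tend to keep the cell a macrophage. By days three to five, when its control counterparts are fusing, it may be perfectly healthy yet still mononuclear. Our count would miss that cell just as it would miss a dead one.

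So our colleague's idea is fair, particularly because fusion depends on density and moderate cell loss could be amplified. Still, these mild conditions give us little reason to expect substantial killing, and a good reason to expect altered differentiation. The dose response alone cannot separate them.

We should read the result as probable dose-dependent suppression of osteoclast formation by soluble bacterial products. To confirm it, we can count total nuclei and run live/dead staining on days two and five, including M-CSF-only wells. Preserved cell numbers with lower Nfatc1 and Ctsk would answer the objection. A lactate-matched control and TLR2 blockade would then show whether the activity is a general bacterial effect or something more particular to this strain.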